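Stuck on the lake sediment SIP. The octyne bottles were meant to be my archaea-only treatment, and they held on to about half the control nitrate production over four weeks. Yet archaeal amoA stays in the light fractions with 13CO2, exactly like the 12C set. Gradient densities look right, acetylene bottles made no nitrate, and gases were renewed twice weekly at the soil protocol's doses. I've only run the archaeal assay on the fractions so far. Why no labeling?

My best bet is that bacteria escaped the octyne and made the nitrate. A soil dose can leave them substantially active in sediment even when renewed, and complete inhibition by acetylene doesn't show that octyne worked. Run bacterial amoA on your existing 13C and 12C fractions, including the uninhibited controls, and compare both groups' total abundance at day zero and week four.

1. If bacterial amoA increases under octyne or shifts heavy in the 13C octyne bottles, inhibition was incomplete. The reason is uncertain, but sorption, degradation, slow diffusion or less sensitive strains are possibilities. For each sediment, test roughly 4, 8 and 16 µM aqueous octyne in thin, shaken slurries, remembering that higher doses can affect archaea. Follow bacterial amoA at the best dose for the full incubation to catch late escape.

2. If bacteria grow and label only without octyne, archaea may be oxidizing ammonia with little growth. DNA labeling requires replication, so flat archaeal counts would fit. Try six to eight weeks, or use RNA SIP or amoA transcripts.

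3. If neither group labels even in the controls, suspect dilution of the 13CO2 by sediment carbonate and respiration. Measure headspace enrichment, then preincubate, flush and add more label.

4. If enrichment is good but neither group accounts for the activity, assay comammox amoA, which standard bacterial primers miss. Sequencing 16S from the heavy fractions is the fallback, and can also reveal archaea your primers miss.

Until then, describe that nitrate production as octyne-resistant and treat it as an upper bound on the archaeal share.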